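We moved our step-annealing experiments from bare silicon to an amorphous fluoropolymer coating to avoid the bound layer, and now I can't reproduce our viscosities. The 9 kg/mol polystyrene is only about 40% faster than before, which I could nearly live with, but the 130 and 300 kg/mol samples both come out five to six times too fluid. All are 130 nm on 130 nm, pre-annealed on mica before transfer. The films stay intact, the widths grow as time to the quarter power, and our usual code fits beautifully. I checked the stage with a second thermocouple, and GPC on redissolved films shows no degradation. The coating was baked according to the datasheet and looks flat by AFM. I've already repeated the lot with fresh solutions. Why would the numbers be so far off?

The likeliest cause is slip on the fluoropolymer, which your no-slip code reports as low viscosity. Weak slip preserves the quarter-power law and nearly the same profile, so good fits don't exclude it.

The apparent speed-up is about 1 + 3b/h, where b is the slip length. With a mean thickness of 195 nm, b is roughly 25 nm for 9 kg/mol and 300 nm for the longer chains. Both are reasonable for polystyrene levelling on this coating. Slip grows with chain length, then plateaus near 300 to 350 nm above roughly 100 kg/mol, which is why your two long-chain samples agree. Probably a few chains stay adsorbed in such gentle flow and entangle with the melt, so entanglement spacing sets the limit.

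1. Test this by doubling both layers for one long-chain sample, with a silicon control alongside. A constant slip length predicts that the factor of 5.5 falls to about 3.3, whereas a true viscosity change would leave it unchanged.
2. Refit with mobility proportional to h³/3 + bh², fixing viscosity at the silicon value. One thickness cannot reliably give both parameters. Since b exceeds h for the long chains, treat the weak-slip result as approximate and probably somewhat low.
3. For an independent viscosity, use three or four geometrically similar steps and plot apparent fluidity against 1/h. The intercept gives the true fluidity, and the slope divided by the intercept gives 3b. Simply going thicker won't do, as long chains still level twice as fast at 1 µm.

If thickness makes no difference, run both substrates together to check the old baseline. If you only need viscosity, silicon is simpler, as a bound layer of a few nanometres changes your result by only about 10%.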